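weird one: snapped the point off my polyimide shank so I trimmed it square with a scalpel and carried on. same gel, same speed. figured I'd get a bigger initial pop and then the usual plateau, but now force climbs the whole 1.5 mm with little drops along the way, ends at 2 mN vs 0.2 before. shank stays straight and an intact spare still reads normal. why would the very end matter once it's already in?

The tip makes the path that the rest of the shank travels through, so it matters all the way down. A sharp, thin point tends to advance a straight crack at nearly constant force. Your square end is probably making branched, cone-shaped cracks instead, compressing gel ahead of it until it tears, then loading up again. That gives both the climb and the little drops. The link between tip shape and force varies between labs, and friction can also make force climb, so check it in your gel.

The other good candidate is a burr or curled edge from the scalpel, which would snag and drag debris along. Your normal spare and straight shank largely rule out the gel, sensor and buckling.

Check the end under a microscope, both face on and from the side, then rinse it and film it and the spare entering fresh gel with side lighting. DiI at 2 mg/mL in ethanol will stain the cracks within seconds. Look for cones and a tip that falls short of the stage travel. Withdraw and reinsert down the same hole, too. If most of the force disappears, it came from breaking gel at the tip. If it still climbs, or pulling out takes substantial force, suspect rubbing from a burr or stuck debris.

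To rescue the shank, lay it on glass and press a fresh razor straight down to make a point of roughly 20 to 30 degrees, since dragging the blade raises burrs. Keep those runs separate from your main data, and use the spare for anything quantitative. If it's a wired probe, the cut may also have exposed traces.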